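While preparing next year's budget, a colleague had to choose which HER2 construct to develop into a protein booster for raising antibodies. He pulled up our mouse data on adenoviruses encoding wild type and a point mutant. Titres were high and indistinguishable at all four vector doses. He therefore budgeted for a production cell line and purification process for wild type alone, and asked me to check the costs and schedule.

Those titres came from antigen made inside transduced cells. Lower vector doses recruit fewer such cells, but each may remain productive enough to compensate for an inferior design. An injected protein has no such continuing supply, so the constructs could perform differently as boosters. Support for this explanation is limited, but checking costs less than developing the wrong cell line.

My main correction is to schedule a small protein comparison before committing the money. He should purify both versions and pilot wild type at 5 µg in squalene emulsion, seeking titres above background yet clearly beneath the adenoviral ones. He can pencil in ten mice per group and refine that using n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is the fold improvement that would change his choice. All sera should be read against wild-type HER2, giving a mutant-to-wild-type ratio with a confidence interval.

If the interval excludes that improvement, his budget stands. If the mutant wins repeatedly, he should verify its folding with conformation-specific antibodies and fund a tumour protection test of the actual booster regimen.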